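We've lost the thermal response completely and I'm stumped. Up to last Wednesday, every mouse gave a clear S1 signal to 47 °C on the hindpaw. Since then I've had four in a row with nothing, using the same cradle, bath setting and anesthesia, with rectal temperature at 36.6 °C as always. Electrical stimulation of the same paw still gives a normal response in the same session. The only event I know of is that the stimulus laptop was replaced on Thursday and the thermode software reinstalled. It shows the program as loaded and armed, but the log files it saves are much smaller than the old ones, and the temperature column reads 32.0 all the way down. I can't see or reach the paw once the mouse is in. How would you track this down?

The thermode almost certainly isn't heating. A flat 32.0 °C is its baseline, and the normal electrical response clears the mouse and the imaging. Test it on the bench without an animal, with a thermocouple taped to its face, and start the program manually.

- If it reaches 47 °C, it is missing the trigger, which is my best bet given the armed status and short logs. Check the trigger cable, adapter driver, port assignment and input settings, then retest with the scanner running a phantom.
- If it runs but stays at 32 °C, the reinstall may have restored a default program or safety limit. Copy the old laptop's configuration, or rebuild it from Wednesday's log.
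- If it won't run or the reading looks frozen, check for demo mode, a wrong COM port or a missing driver. Pressing a warm finger on the face should briefly shift a live reading.

If the fix takes time, reconnect the old laptop, or start the working program manually at a known volume number. Paw contact is only worth investigating if the log shows proper ramps and the response is still absent.

Mark those four thermal datasets as unstimulated. From now on, fire one scanner-triggered test pulse before loading each mouse, and check the temperature trace after the first run.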